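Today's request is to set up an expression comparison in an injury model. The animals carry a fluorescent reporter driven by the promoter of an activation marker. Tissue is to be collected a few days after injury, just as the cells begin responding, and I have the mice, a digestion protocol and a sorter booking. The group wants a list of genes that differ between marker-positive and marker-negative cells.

Most people would sort bright against dark, but dark cells may already contain the marker. With αSMA-GFP four days after infarction, bright cells are mostly genuine, yet about four in five αSMA-positive cells stay dark. Agreement exceeds 90% both ways by day 10. Tighter gates cannot recover an absent signal.

My reporter may have no such delay, so I will co-stain reporter and protein on the exact harvest day. If the dark gate holds many protein-positive cells, I will fix and sort on the protein, or move to a later day I have validated.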